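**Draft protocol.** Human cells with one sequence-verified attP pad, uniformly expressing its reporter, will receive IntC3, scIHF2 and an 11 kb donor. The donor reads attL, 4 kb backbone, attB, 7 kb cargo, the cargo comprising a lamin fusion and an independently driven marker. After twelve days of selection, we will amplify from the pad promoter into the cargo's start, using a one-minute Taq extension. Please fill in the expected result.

**Comments.** A silenced pad is the usual concern, but uniform reporter expression shows that this one is active.

The draft does, though, treat two sequences as future neighbours when the enzyme has a choice of where to open the circle. Changing the opening point changes what lies at each end of an insert, so primers placed for one arrangement can fail on another. Opening at attL adds 4 kb between these primers, too much for this extension, and real insertions would be logged as negatives.

Expect most targeted clones to give no band. For unknown reasons, IntC3 tends to join attP to attL instead of attB, without excising the backbone. The evidence is modest, so cover the alternatives:

1. Enter the expected locus as pad promoter, attP, backbone, unused attB, cargo, attL, pad reporter.
2. Amplify from promoter to backbone, and from the cargo's far end to the reporter.
3. Map attB insertion and backbone-free insertion, and screen for both in parallel, retaining the drafted PCR for this purpose.
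4. Subclone positives, sequence both junctions and confirm the internal order by PCR.
5. Check copy number on a Southern fragment that extends into genomic DNA.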